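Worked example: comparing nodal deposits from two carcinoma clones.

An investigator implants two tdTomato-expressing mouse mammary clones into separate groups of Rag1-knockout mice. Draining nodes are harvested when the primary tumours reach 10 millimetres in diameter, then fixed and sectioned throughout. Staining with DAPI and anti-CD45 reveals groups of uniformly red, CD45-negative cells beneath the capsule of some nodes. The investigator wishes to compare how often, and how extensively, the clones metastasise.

These cells can be scored as metastases in the conventional way. The same rule would be unsafe in an immunocompetent host, where follicular dendritic cells store tdTomato draining from the tumour, apparently bound to antibody. Those stromal cells lack CD45 and must be recognised with CD21/35 and IgD staining. Rag1-knockout mice, however, have no mature B or T cells. They produce no antibody and develop no mature follicular dendritic networks, so the additional stains would have nothing to exclude.

The investigator therefore sets a positivity threshold in advance and has the slides read without group labels. A qualifying cell is intact, nucleated, CD45-negative and filled with reporter. Speckled fluorescence in macrophages is disregarded as usual, since phagocytosis continues without lymphocytes.

Incidence is the number of positive mice divided by the number examined. Percentage burden is 100 times the total confirmed tumour area divided by the total node area across sections. Because the primaries were harvested at the same size, the two clones can be compared directly.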